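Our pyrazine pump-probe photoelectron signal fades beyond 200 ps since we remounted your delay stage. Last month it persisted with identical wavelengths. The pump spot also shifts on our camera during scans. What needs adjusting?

Most likely the beam entering the stage is no longer parallel to its travel, so the pump walks off the probe at long delays. Adjust the two steering mirrors before the stage. A 200 ps delay is 30 mm of travel, so a 2 mrad error shifts a retroreflected beam by 120 microns.

Put the camera in the attenuated beam after the stage, before the focusing optic. Mark the centroid with the carriage at its shortest path, drive to the longest, and adjust the last input mirror to reduce the difference. Both positions will move, so re-mark and repeat, using the earlier mirror to keep the beam clear of the reflector's edges and seams. Then check at a plane equivalent to the interaction region, aiming for movement below a tenth of the spot diameter over the full travel. Only then restore overlap with the downstream mirrors.

If the drift won't steer out, or is curved or different on the return trip, suspect the mounting. Bolting a stage to an uneven surface can twist its rails, so loosen it, clean underneath and retighten evenly. Check for a loose reflector or tugging cable too. If you use two separate return mirrors, make sure they are still square to each other. Should the spot hold still but dim or change size, look for clipping with a power meter, then check collimation.

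For a quick confirmation before realigning, park at 400 ps and repeak the overlap with the final pump mirror. If the signal returns there and is now weaker at early delays, it's walk-off. If you need data today, enlarging the pump to two or three times the probe diameter buys tolerance at the cost of signal.

Afterwards, find time zero again and compare a full scan with last month's. Retake the scans made since the remount, because the walk can bias lifetimes even before 200 ps.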